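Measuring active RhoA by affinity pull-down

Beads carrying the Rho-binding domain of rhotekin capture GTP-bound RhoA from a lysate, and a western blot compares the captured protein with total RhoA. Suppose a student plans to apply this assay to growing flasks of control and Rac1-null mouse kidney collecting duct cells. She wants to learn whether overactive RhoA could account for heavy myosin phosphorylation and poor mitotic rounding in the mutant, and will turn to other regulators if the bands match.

Matching bands would not justify that move. In these mutants, RhoA activity appears normal in unsynchronized cultures even though myosin phosphorylation is high. It also appears normal at G1/S, but exceeds the control level when cells are held in G2 with RO-3306. The explanation is unsettled. Other phases may swamp the signal from a few G2 cells, or the arrest may leave mutants nearer prophase, when RhoA activity normally climbs. A pull-down pools cells just as a G-LISA does, so it calls for the same preparation.

Divide each genotype into three groups, and leave the first cycling. Arrest the second at G1/S with 18 hours in 2 mM thymidine, 9 hours in fresh medium and a further 18 hours in thymidine. Arrest the third in G2 with 20 hours in 2 µM RO-3306. Avoid nocodazole, which traps cells in mitosis, where the mutants bleb and die more than controls.

Have cold lysis buffer and beads ready before the block ends, and lyse each G2 flask as soon as its medium comes off. Released mutants enter mitosis within roughly 15 minutes, while controls need as long as an hour, so any recovery period puts different phases in neighboring lanes.

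Incubate equal amounts of protein with the beads, wash, and blot bound and input samples. Divide the bound RhoA signal by the total RhoA signal, then compare the mutant ratio with the control ratio from the same group.

Use sister cultures to verify that DNA content and cyclin B1 indicate equal G2 enrichment and that the mutant has no extra phospho-histone H3. Describe any increase as occurring under arrest, since a claim about freely cycling cells requires a drug-free measurement.

The student should therefore prepare six lysates per replicate and judge RhoA only with the G2 pair on the blot.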